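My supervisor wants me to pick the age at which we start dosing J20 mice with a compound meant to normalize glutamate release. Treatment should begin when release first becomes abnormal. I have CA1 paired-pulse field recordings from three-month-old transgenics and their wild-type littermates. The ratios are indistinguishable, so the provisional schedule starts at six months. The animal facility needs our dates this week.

That schedule assumes release is normal at three months, which equal ratios cannot show. Amyloid can drive release up at low doses and down at higher ones. I will base the start date on FM1-43 unloading in young mice of both genotypes.

AMPA receptors desensitized before stimulation might disguise an increase. This remains unreplicated, and whether desensitization normally lowers the ratio is contested among labs. My secondary check will therefore be blocking it with 100 µM cyclothiazide in both genotypes, gauging the blocker's own influence against time-matched slices without it.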